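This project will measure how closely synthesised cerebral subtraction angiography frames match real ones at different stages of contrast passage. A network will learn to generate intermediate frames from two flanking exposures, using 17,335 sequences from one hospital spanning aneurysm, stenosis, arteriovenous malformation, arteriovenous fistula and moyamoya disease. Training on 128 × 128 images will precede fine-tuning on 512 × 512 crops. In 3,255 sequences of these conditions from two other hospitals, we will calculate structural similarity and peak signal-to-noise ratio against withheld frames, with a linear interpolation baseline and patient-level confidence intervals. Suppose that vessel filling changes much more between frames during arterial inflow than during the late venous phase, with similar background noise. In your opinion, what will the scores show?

Let's start with what separates a synthesised frame from the withheld one. We have errors in predicted vessel filling, plus random noise that the network cannot predict. During arterial inflow, a branch can go from empty to full between exposures, leaving its intermediate appearance uncertain. In the late venous phase, both neighbours already resemble the target.

Does the background cancel when we compare phases? It does not exactly, because shared noise sets an error floor, and the many pixels without vessels dilute local mistakes. Both effects compress the gap in whole-image scores. To reverse it, though, we would need appreciably worse venous backgrounds or different intensity scaling. With similar noise and a fixed intensity range, the much larger arterial changes should determine the ordering.

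We might also wonder whether the network memorises disease-specific appearances. That could limit its use in unfamiliar conditions, but we are measuring performance in these five, using patients from other hospitals. Each sequence also supplies its own phases, so anatomy and diagnosis are shared across the comparison. There is little reason for familiarity to favour arterial frames enough to overcome their greater difficulty.

We should therefore see lower structural similarity and peak signal-to-noise ratio during arterial inflow, and higher scores in the late venous phase. Linear interpolation should show the same ordering, probably more strongly. The network's advantage over it is likely to be greatest during inflow, since averaging neighbouring frames already works well when little changes.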